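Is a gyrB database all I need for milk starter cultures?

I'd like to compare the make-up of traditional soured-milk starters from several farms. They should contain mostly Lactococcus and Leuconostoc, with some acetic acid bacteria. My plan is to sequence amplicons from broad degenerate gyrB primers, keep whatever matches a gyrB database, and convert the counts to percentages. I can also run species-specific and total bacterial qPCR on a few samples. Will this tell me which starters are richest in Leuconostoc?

You need parE in that database too. It closely resembles gyrB in Firmicutes, so broad primers pick up both, and your Leuconostoc reads will probably be mostly parE. Your filter would discard those while keeping everything from the acetic acid bacteria, which are Proteobacteria, pushing the percentages towards taxa that give little or no parE.

Label the references by gene and species, assign all reads, and look at parE / (gyrB + parE) for each species. Unless that is tiny across the board, use:

abundance = (species' gyrB + parE reads) / (all gyrB + parE reads in the sample)

Don't halve the count for species that give both.

This is a practical way to count, although gyrB alone could turn out just as accurate. Leuconostoc can remain severalfold low after summing, and Lactococcus can come out high. So calculate both versions, multiply by total bacterial load, and compare each species with its qPCR value. Stay with the sums unless they agree worse, and if Leuconostoc is still severalfold out, rank the starters by Leuconostoc qPCR relative to total load.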